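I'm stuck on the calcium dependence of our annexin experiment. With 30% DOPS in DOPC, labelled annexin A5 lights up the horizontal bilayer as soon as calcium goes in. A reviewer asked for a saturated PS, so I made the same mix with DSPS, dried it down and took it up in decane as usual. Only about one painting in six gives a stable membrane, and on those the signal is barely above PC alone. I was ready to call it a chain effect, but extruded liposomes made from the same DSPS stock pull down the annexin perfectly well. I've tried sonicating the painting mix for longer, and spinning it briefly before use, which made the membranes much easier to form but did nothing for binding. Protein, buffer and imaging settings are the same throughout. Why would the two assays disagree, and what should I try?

Most likely the DSPS never reaches your bilayer. It melts near 68 °C and dissolves poorly in decane at room temperature, so you're probably painting DOPC with suspended DSPS particles. Spinning removes those, giving better membranes with no more PS. Liposomes avoid decane and retain their PS. Less likely, DSPS gets in but is segregated into gel domains or the annulus, which could show as patches or a bright rim.

To check, spin the mix and compare supernatant and pellet by TLC with ninhydrin, using your DOPS mix as a reference. PS mostly in the pellet settles it. Until then, don't report a chain effect.

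Hot decane is unlikely to keep DSPS dissolved, so I'd deliver the lipid from water and add decane last. Suspend the mix at 30 mM total in pure water at about 75 °C, and dry 5 µL over the aperture under vacuum for an hour. Add calcium-free buffer to one side, push a little through the lipid plug, then fill the other. Reseal with a brush dipped in plain decane, let it thin, and rinse away loose lipid before adding annexin.

That route suits 20% DPPS but needs validating for 30% DSPS, so confirm PS is present with labelled lactadherin C2, which binds without calcium. If it fails, make a supported or droplet bilayer from liposomes, hydrated and extruded at about 75 °C without calcium. Whichever you use, run DOPS the same way.

For conventional painting, ask whether diphytanoyl PS would satisfy the reviewer, since it is saturated but fluid and branched, so won't test tight chain packing. Otherwise, a calcium titration of DSPS and DOPS liposomes in your working pull-down answers the question directly. Include controls without lipid and with EGTA.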